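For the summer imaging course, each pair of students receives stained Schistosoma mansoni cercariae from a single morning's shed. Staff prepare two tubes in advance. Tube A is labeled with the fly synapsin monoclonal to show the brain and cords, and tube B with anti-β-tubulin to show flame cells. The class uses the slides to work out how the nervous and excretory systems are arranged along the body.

1. Divide the shed before fixing. One shared protocol would be convenient, but the Proteinase K that helps tube B impairs synapsin staining.
2. Fix A in 4% formaldehyde for 2 hours, rinse, and permeabilize with 1% SDS in PBS for 20 minutes. Above all, keep protease out of this tube, because it probably digests the epitope.
3. Fix B for 20–25 minutes and rinse. Digest for 5 minutes in 2 µg/mL Proteinase K with 0.5% SDS in PBSTx (PBS, 0.3% Triton X-100), then post-fix in 4% formaldehyde for 10 minutes. Flame cells stand out because their labeling survives while neural labeling often vanishes.
4. Rinse, block and stain the tubes separately, changing tips to avoid carrying enzyme across.
5. Preview A for the neuropil and paired tail cords, since the recipe rests on qualitative evidence. Meet faint signal with tyramide amplification, as digestion risks further loss.
6. Tell students to read nerves only from A, because missing nerves in B can reflect lost epitopes even where antibody penetrated well.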